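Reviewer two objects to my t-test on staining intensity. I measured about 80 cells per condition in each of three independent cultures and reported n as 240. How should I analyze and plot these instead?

The reviewer is right, because cells from one culture aren't independent, so your n is 3. Calculate a mean per condition for each culture. If the conditions were run side by side, use a paired t-test, preferably on log-transformed means because staining tends to vary proportionally between runs. Otherwise use Welch's test, or the corresponding ANOVA for more than two conditions.

Show the data as a SuperPlot, with individual cells as faint dots colored by culture and the three means as large symbols, joined where paired. State "n = 3 independent cultures, about 80 cells per condition each" and report the effect size with its confidence interval.

Expect a larger p-value. If you need more precision, additional cultures will help far more than additional cells.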